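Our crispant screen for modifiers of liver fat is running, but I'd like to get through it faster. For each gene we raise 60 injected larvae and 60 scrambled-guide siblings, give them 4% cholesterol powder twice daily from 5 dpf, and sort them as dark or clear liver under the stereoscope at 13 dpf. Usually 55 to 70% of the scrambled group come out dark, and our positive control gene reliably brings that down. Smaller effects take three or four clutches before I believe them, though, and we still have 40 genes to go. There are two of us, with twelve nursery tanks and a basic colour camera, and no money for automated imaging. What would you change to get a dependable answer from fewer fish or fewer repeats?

I would add a 48 hour fast before scoring. In cholesterol-fed larvae, the dark liver becomes stronger and more consistent over two days without food, so scoring straight from feeding probably explains your 55 to 70% baseline and some of the variation between clutches. A single day adds little.

Pilot it on one clutch of scrambled and positive control larvae, since timing may vary between strains. Feed to 13 dpf, move them to clean tanks without food, and score at 0, 24 and 48 hours, including some plain-diet siblings, which should stay clear. Adopt the 15 dpf endpoint if it makes about 90% of scrambled larvae dark while preserving your positive control's effect.

The gain could be substantial. Detecting a drop from 60% to 40% takes about 100 larvae per group at 80% power, whereas 95% to 75% takes about 50, before allowing for tank effects. However, a high baseline hides enhancers, and fasting may change which genes matter, so keep the pre-fast score too.

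I would also make these changes:

- Share controls. Inject four genes, scrambled and the positive control from one pooled spawning, with two tanks of 30 each. That fills twelve tanks and covers 40 genes in ten rounds.
- Measure darkness. Photograph anaesthetised larvae on their sides with fixed lighting, exposure and white balance, then measure liver grey value relative to adjacent muscle in Fiji, blind to group. This captures shifts that two categories miss.
- Standardise density, ration and last feed time, and record body length, since poor feeders can masquerade as suppressors.
- Screen each gene once, then repeat only those passing a preset cutoff. Confirm hits in two more clutches with independent guides, comparing within each clutch.
- Check editing in about eight embryos per gene before 5 dpf, so failed guides never occupy a tank.

If fasting doesn't improve the separation, keep your current endpoint. Shared controls and selective repeats will still save a lot of tank time.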